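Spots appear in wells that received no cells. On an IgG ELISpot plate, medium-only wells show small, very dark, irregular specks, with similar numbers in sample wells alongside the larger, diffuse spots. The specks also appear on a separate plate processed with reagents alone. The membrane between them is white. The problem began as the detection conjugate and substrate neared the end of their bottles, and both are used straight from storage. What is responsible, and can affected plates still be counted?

The specks are most likely substrate precipitate or aggregated detection conjugate. Their appearance with reagents alone excludes cells, and tiny, dark, irregular marks on a white membrane are typical of particles, which accumulate in aging bottles.

Replace both reagents if you can. Otherwise, spin the conjugate at about 10,000 g for five minutes, draw from the top, and pass the working dilution through a 0.2 µm low-protein-binding filter. Bring the substrate to room temperature and filter it at 0.45 µm just before use, discarding it if discolored. To identify the source, run cell-free wells with old and fresh conjugate crossed with old and fresh substrate, plus substrate alone. If specks persist with everything fresh, filter the buffers and any separate detection antibody.

Affected plates can usually be counted, because the real spots are larger and diffuse. Rinse with water and dry fully, then use the medium-only wells to set size and shape limits that reject the specks. Apply those settings across the plate and check several sample wells by eye to confirm that small true spots survive. Subtract any remaining blank count and record the adjustment. Repeat samples whose counts are close to that background, or where specks and spots cannot be separated reliably.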